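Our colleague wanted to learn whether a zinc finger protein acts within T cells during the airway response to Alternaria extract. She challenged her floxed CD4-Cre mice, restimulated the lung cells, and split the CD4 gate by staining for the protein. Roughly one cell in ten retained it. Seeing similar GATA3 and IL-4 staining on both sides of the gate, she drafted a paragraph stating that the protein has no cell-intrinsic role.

The paragraph goes beyond the data. Her protein-positive cells developed among neighbors that may make very little IL-4, the signal that reinforces Th2 commitment. One group could be failing for lack of the gene and the other for lack of cytokine. Separate challenged control mice would reveal whether both groups are depressed.

The experiment that decides is one in which mutant cells sit amid a working response. She should transplant equal quantities of CD45.2 mutant and CD45.1/CD45.2 control marrow into irradiated CD45.1 animals, lifting the expected intact fraction from a tenth to just over half. After eight weeks or longer, she should challenge them and score GATA3+ IL-4+ cells per donor, leaving out host cells and mutant cells that retain the protein. The test should be paired within mice.

If controls respond strongly and mutants do not, the role is intrinsic. If both respond normally, her conclusion probably stands. Weak controls mean that she needs less mutant marrow. Polarizing cells in a dish is no substitute, because added IL-4 may bypass a requirement that exists in the lung.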